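A difference from a control overstates its supposed cause whenever the control omits another contributor. In searches for RNA-binding proteins, ultraviolet light fixes proteins to RNA before extraction. The resulting complexes also bring along extra free protein, which a separately extracted, unirradiated control lacks. Enrichment therefore exaggerates binding.

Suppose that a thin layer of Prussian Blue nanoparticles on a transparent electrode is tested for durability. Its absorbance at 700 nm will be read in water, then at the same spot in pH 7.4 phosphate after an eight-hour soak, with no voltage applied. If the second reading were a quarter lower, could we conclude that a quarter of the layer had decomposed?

The readings differ in medium as well as age, so their difference can contain two effects.

| Part | Extraction | Electrode |
|---|---|---|
| Total | Enrichment | Fading |
| Target | Binding | Decomposition |
| Extra contributor | Free protein | Possible pH response |
| Inadequate control | Separate extract | Water reading |

A quarter may well be an overestimate, condemning a durable layer. Suspended albumin-coated Prussian Blue particles lose about 20% of their peak absorbance within seconds at pH 7.4, through a reversible change that also blue-shifts the band. For a deposited layer, this remains a suspicion.

Check by moving a spare electrode into buffer, reading repeatedly for a few minutes, and restoring the original pH. A prompt drop that reverses would support an equilibrium. For the durability test, blank with a bare electrode in buffer, and define 100% in that buffer just after immersion, within a minute if the step has finished.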